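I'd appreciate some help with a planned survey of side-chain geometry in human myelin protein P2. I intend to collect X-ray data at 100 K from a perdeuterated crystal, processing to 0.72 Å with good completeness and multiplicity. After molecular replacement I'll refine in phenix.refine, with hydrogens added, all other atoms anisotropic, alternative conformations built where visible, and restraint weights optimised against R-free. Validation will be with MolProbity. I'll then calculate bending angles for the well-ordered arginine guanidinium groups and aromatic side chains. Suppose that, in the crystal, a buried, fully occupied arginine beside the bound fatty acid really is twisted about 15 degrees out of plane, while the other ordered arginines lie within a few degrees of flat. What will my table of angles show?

I'll start with what has been done to the crystal. Deuteration slightly alters hydrogen bonding and vibration, but it is not a plausible way to make or erase a 15-degree twist. Cooling, cryoprotectant and lattice contacts can shift conformations, mostly at the surface, and X-rays attack carboxylates and sulfur groups well before guanidinium. The fatty acid may help cause the twist. These things bear on whether it occurs in other crystals or in solution, but here it is stipulated to be present, so they won't remove it from the table.

Could the modelling distort it? Unresolved alternative conformations can imitate a bent group, but this arginine is buried and fully occupied. At 0.72 Å its atoms will be separate peaks, with anisotropic motion modelled. Molecular replacement bias should refine away, riding hydrogens scatter too weakly to steer the heavy atoms, and MolProbity only reports on the model.

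The step I take most seriously is the planarity restraint, because it actively pulls towards flat, and optimising a global weight against R-free won't protect one residue. At ordinary resolution it could hide much of the twist. Here, though, 15 degrees moves an atom by roughly 0.3 Å, while the data locate well-ordered atoms to roughly 0.01 Å or better. Planarity restraints typically have tolerances of about 0.02 Å or looser. To flatten the group they would have to outweigh the data, whereas I expect the reverse, leaving only modest shrinkage. Substantial flattening would also leave obvious paired difference peaks.

So I expect your table to show that arginine as a clear outlier near its true twist, roughly 12 to 15 degrees, with the other ordered arginines within a few degrees of flat. If validation flags it, I would keep it as the density indicates. A final refinement with the planarity restraints relaxed would show how much, if any, of the angle they trimmed.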